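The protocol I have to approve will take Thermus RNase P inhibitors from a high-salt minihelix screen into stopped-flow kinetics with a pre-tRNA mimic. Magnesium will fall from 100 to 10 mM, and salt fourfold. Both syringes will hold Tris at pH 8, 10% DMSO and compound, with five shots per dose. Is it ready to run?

The reaction changes while one bulk ingredient stays unexamined. Such ingredients are plentiful enough for small chemical effects to decide an experiment. Even the sugar protecting wall-free fungal cells can, inexplicably, determine whether DNA transfer succeeds. Here DMSO could depress every rate, and I would wrongly blame a poor substrate.

I can only suspect this for Thermus, but another bacterial RNase P goes from tolerating 30% DMSO with a minihelix in high magnesium and salt to about 2% under the more native conditions. Before approving, I want initial rates at 0, 1, 2, 5 and 10% in the new mixture. If they fall, we will try fresh stocks in PEG 200, verifying solubility and titrating that solvent too.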